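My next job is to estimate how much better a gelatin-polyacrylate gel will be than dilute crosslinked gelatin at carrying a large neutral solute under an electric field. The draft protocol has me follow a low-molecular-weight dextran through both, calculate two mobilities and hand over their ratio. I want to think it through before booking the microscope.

The tracer is small and the solute is large. That mismatch matters here, since big dextrans trail little ones in plain gelatin and outpace them in the blend. Following the draft, I could hand over a ratio only about a third of the relevant one.

The pattern is known for 3 versus 70 kDa dextrans in transglutaminase-set gels of 2% gelatin or 1.5% gelatin with 0.5% polyacrylate. Other labs' results are mixed, so I should see what our gels do before transferring any ratio between sizes.

I'll pick a second neutral dextran close to the solute's size, check both for residual charge, and run them side by side in the medium we'll deliver in. Each needs at least three channels per gel. Current times measured resistance over channel length gives me the field. I'll subtract the front's field-off velocity from its field-on velocity, using equal intervals, and divide by that field.

I'm revising the protocol to list both ratios and use the solute-sized one as the answer.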